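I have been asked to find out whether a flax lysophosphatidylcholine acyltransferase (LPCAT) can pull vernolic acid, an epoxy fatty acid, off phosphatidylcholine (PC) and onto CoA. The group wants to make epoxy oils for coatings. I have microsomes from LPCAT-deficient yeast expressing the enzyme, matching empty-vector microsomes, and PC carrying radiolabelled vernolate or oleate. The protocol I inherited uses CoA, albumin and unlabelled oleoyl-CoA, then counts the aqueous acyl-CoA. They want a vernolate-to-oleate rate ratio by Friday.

That count equals transfer only if the product survives. Yeast thioesterases hydrolyse ricinoleoyl-CoA about five times faster than oleoyl-CoA, and albumin shields only the latter well. Unlabelled oleoyl-CoA does not rescue it, so nearly everything transferred becomes free acid. I don't know whether vernoloyl-CoA suffers likewise, but if it does, I could report a good substrate as a poor one.

First, then, I will incubate each acyl-CoA with empty-vector microsomes at my working albumin concentration and see how much remains.

In the assay itself, I must keep the chloroform phase and count its free fatty acids after thin-layer chromatography. I will wash the aqueous phase and precipitated albumin three times with chloroform, then saponify, acidify, extract, separate and count their fatty acids.

For each acyl group, transfer = (acyl-CoA dpm + free acid dpm − empty-vector dpm) / specific radioactivity.

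A phospholipase could also give me free acid, so parallel tubes get the CoA scavenger dithionitrobenzoic acid, in excess over thiols. If both products fall to traces, I can report the ratio of the totals.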